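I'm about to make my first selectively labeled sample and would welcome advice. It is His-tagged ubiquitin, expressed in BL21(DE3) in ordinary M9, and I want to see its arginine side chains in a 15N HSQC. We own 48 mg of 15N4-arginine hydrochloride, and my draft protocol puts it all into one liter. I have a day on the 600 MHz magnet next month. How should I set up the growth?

Keep the label concentrated and cut the volume. Dividing by 1.2 for the hydrochloride, you have 40 mg of free arginine, or 40 mg/L in your draft. Ubiquitin incorporation in this strain and medium stays low up to about that dose, then rises sharply, so the liter would spend your vial on weak peaks. Aim for 80–120 mg/L, which is 96–144 mg/L of your salt.

Because outcomes vary from lab to lab, start with 10 mL cultures at 0, 40, 80 and 120 mg/L of free arginine. These use about 3 mg of salt. Compare arginine-containing peptides with the zero-dose sample by mass spectrometry to get the labeled fraction.

For both the pilot and the preparation, add label at an OD600 near 0.6, wait half an hour, and induce with 1 mM IPTG for three hours. That schedule works, though it hasn't been shown to beat others.

You will get less protein, with high but incomplete labeling. Once the pilot confirms the dose, put the remaining 45 mg of salt into 375 mL, giving 100 mg/L of free arginine.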